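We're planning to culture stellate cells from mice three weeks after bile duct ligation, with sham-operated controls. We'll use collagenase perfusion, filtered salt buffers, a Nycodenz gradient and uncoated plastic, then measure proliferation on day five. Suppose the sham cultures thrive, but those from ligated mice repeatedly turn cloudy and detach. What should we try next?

A failure that follows the donor, with hands and bottles held constant, directs attention to the starting material. When illness weakens the barriers around an organ, microbes can lodge inside it. Fresh solutions and a scrubbed hood then change nothing, because every dissection supplies a new inoculum.

Your ligated liver could be such a source. If you decided that injured cells just attach poorly, you might spend another cohort comparing coatings. Livers of mice on a choline-deficient, amino acid-defined, high-fat diet can give persistently contaminated preparations, probably through bacteria arriving from the gut. Ligation is a different injury and needs its own check.

Examine the cloudy medium at high power for bacteria. Then process one ligated and one sham mouse with a buffer-only well, saving liver for 16S qPCR. A tissue source should give growth only in the ligated preparation, and more bacterial DNA in that liver.

If so, start antibiotics at digestion and include them in every later buffer and the medium, for shams too. The diet model's working buffer doses are 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. When judging the new cultures, don't require droplet loss. That diet's fibrotic livers also yield fragile, droplet-rich, green-autofluorescent cells, apparently stellate, so stain any similar cells for desmin, CD45 and F4/80.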